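How would I ever notice what a filter had wrongly removed? Today I read that when cell clones are tracked by sequencing, demanding a close match to the reference genome can delete the largest clone. Its reads fail together, possibly through one shared local difference.

Then I read about screens for proteins binding a bacterial signal molecule. Real binders can sit just under the hit line, probably because other proteins raise the background, and nobody retests them. Each filter suits typical cases and conceals its own errors.

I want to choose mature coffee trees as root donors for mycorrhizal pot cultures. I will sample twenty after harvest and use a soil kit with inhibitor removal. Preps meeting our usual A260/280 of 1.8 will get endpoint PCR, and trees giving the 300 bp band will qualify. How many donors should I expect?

I could get almost none, because I too am screening on a side property before testing. My preps share root compounds and could fail together like that clone's reads, then go untested like those binders. Good donors would be lost.

What little evidence exists says that these kit preps amplify at A260/280 near 1.1 and A260/230 near 0.3, although CTAB preps with slightly better ratios can fail. So I will keep the kit and test all twenty, diluting to a nominal 20 ng/µL despite the probably inflated readings. With 2 µL per 25 µL reaction, a distinct band and a blank no-template control will qualify a tree.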